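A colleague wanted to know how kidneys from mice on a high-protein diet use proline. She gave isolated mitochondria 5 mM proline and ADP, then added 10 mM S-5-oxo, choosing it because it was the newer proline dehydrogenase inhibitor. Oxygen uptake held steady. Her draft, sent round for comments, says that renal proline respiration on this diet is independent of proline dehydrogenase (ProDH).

The conclusion does not follow, because ordinary mouse kidney mitochondria would be expected to give the same trace. S-5-oxo at this concentration curbs proline respiration in liver but has little or no effect in kidney. The older inhibitor, tetrahydro-2-furoic acid (THFA), acts in both. I would request the following work, of which the first item is the most important.

1. Rerun the kidney samples with THFA at 2, 5 and 10 mM. Every chamber should contain 2 mM ADP and exactly 5 mM proline, as extra proline competes away inhibition. Glutamate and malate would hide the proline signal and succinate would amplify it, so omit all three. Progressive inhibition would contradict the draft.

2. Pair any further S-5-oxo runs with liver mitochondria to show that the stock is active.

3. Measure ProDH directly, comparing both compounds at identical concentrations with an untreated control. Keep 0.25 mg mitochondria at 25 °C for 30 minutes in 50 mM phosphate, pH 7.4, containing 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline. Stop with half a volume of 10% trichloroacetic acid, and add a tenth volume of freshly made 0.1 M 2-aminobenzaldehyde in 40% ethanol. After another 30 minutes, measure absorbance at 440 nm against a blank lacking proline. Product in mM equals absorbance / (2.58 × path length in cm).

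4. Verify that proline still polarizes the membrane under rotenone and atpenin A5, and that myxothiazol abolishes this. That pattern, together with THFA sensitivity, identifies ProDH despite the S-5-oxo result.

She should also avoid claiming that S-5-oxo can never work in kidney. Support for the tissue difference comes from a single laboratory, and its cause is unknown. Separate runs with lower proline or a longer incubation would test for a weak effect.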